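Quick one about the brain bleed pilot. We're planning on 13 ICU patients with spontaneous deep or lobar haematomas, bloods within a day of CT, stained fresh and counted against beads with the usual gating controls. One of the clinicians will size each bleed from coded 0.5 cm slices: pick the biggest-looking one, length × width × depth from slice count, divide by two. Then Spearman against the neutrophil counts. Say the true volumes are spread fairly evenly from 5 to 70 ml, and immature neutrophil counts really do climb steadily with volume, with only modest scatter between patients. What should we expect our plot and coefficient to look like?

Expect a clear upward trend, with immature neutrophil counts rising from the smallest bleeds to the largest and a few neighbouring patients out of order. Spearman's coefficient should be strongly positive, roughly 0.8 to 0.9, depending on how modest the scatter is. With 13 patients you need about 0.56 for two-sided p below 0.05, so you should usually clear that comfortably.

I did wonder whether picking slices by eye and treating each bleed as an ellipsoid could blur the relationship. That method is often off by roughly 10–20%, and tends to overestimate large or irregular haematomas. But Spearman uses only ranks, so a consistent overestimate changes nothing. To lose the correlation, errors would have to shuffle patients a long way through the order. Your volumes span fourteenfold, with neighbours about 5 ml apart, so a 45 ml bleed might swap with a 50 ml one, but it won't be mistaken for a 15 ml one. A few such swaps cost only a few hundredths on the coefficient. Having one clinician read coded scans also avoids differences between raters and keeps the counts from influencing the sizing.

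On the plot, the points may spread a little more at the large end. Show all 13 and give a confidence interval, which will be fairly wide at this sample size. The sizing method is fine for this pilot.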